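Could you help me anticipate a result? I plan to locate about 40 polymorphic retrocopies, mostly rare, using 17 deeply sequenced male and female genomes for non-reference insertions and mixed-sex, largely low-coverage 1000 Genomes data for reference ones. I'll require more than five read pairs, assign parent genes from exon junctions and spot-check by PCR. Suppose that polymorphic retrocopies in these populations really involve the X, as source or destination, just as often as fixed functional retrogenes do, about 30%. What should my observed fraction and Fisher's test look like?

If 30% of events involve the X, a sample of 40 should contain about 12, with a binomial standard deviation of about three.

The question is whether the single X in males would hide enough events to shift that. It mainly affects insertions landing on the X, since a copy from an X-linked parent sitting on an autosome has normal coverage at its insertion site. Even for X destinations, a male's one copy gets the same depth as a heterozygous autosomal insertion, and rare autosomal insertions are nearly always heterozygous. At 30-fold coverage, for example, both get about 15-fold, comfortably enough for more than five read pairs. The low-coverage data will miss more events, but coverage per chromosome copy is again the same for the X and autosomes.

A mixed-sex panel does contain only about three-quarters as many X chromosomes, so it samples somewhat fewer rare X insertions. If half your X-related events are arrivals, that would lower 30% to roughly 27%. Even if all were arrivals, you would get about 24%. Both shifts are smaller than your sampling error of about seven percentage points.

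You should therefore see a fraction near 30%, typically 9 to 15 of the 40, with about 6 to 18 covering most chance outcomes. Fisher's test against the fixed retrogenes should give an odds ratio near one and be non-significant in roughly 19 of 20 such studies.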